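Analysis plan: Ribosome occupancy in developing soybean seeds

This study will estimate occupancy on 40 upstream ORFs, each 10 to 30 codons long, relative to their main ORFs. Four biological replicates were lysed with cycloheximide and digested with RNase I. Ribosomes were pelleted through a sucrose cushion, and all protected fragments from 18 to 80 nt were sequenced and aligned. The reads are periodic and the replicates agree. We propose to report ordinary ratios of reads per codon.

Ribosome footprints arise when nuclease removes exposed mRNA and spares what a ribosome covers. A ribosome with an occupied A-site leaves about 28–36 nt, one with a vacant site leaves about 21–25 nt even in cycloheximide, and a pair leaves about 50–75 nt.

Trouble arises when only 27–36 nt is retained. Short footprints can be enriched near start codons and, according to one laboratory's data, at stops and in leaders, so omitting them probably understates occupancy on short uORFs to some degree. Our libraries span 18–80 nt from the whole ribosome pellet and include all three classes. That loss has not occurred, and the ordinary calculation is appropriate.

1. We will remove reads from rRNA, tRNA and other noncoding RNAs, and keep unique alignments without narrowing the length range.
2. We will calibrate P-site offsets for each monosome read length on annotated coding regions and assign the reads to codons.
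3. We will count monosome footprints, short and long together, in each uORF and main ORF. Positions shared by overlapping ORFs will be excluded, and a minimum count will be fixed beforehand.
4. We will divide each count by the number of codons included, then divide uORF density by main ORF density. Sequencing depth cancels because both values come from the same library.
5. We will summarize log ratios across the four replicates with a mean and confidence interval.
6. We will list disome-length reads separately, since each represents two ribosomes.
7. We will report the ratios as measured, together with the fragment window. No correction factor will be applied, as it would compensate for reads that are already counted.

The abundance and placement of short footprints are inconsistent between laboratories. They are usually a minor class but can be roughly half. Our routine quality report will show read lengths by region so that readers can check the pattern in these seeds, but the calculation stands either way.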